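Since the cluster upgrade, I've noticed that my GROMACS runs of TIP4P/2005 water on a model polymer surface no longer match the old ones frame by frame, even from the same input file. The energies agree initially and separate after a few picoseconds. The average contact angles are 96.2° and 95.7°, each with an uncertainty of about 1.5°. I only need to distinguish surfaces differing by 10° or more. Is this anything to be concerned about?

No, this is normal. Molecular dynamics is chaotic, so tiny rounding differences from new hardware, compilers or parallel settings grow until trajectories separate, often within picoseconds. The initial agreement in energies is just what you'd hope to see.

The averages are what matter, and your 0.5° difference is well within the roughly 2° combined uncertainty and far below the 10° you need to resolve.

Carry on, and use the old and new results together. Just record the GROMACS version and build with each run.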